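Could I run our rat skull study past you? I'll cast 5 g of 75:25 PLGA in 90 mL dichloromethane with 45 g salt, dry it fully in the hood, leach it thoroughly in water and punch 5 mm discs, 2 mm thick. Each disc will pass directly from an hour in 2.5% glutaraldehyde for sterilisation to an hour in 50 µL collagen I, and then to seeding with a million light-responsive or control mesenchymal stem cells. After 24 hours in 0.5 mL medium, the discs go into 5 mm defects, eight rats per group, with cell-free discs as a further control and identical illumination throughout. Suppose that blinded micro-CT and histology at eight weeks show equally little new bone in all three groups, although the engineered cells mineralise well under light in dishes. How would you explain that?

Equal results with engineered cells, control cells and no cells point to something shared by all the discs. Poor light delivery through the scalp could silence the switch, but would not by itself remove any benefit from ordinary stem cells. Residual dichloromethane and salt are unlikely culprits after full drying and thorough leaching.

The stronger suspect is the unrinsed glutaraldehyde. Each disc occupies about 39 µL and is mostly pore space, so it could carry roughly 30 µL of 2.5% solution, which is about 250 mM. Adding 50 µL of collagen dilutes this only to around 90 mM, and the collagen has far too few amino groups to consume it. The cells are therefore seeded into fixative. Even after dilution into 0.5 mL of medium, the nominal concentration is roughly 5 to 15 mM, depending on how much collagen solution is discarded. Amino acids and serum would quench some, but fixation takes minutes and submillimolar concentrations are toxic. Cells tested in dishes never meet this exposure.

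The likeliest explanation is that the cells were killed at seeding, so all three groups received effectively cell-free scaffolds, possibly with enough residual aldehyde to hinder host repair. The result would say nothing about whether the light-responsive cells can regenerate bone. Before any surgery, replace glutaraldehyde with 70% ethanol disinfection and thorough sterile rinses, or quench it with glycine and wash extensively before adding collagen. Then confirm viability in seeded discs at 24 hours and light-induced expression on the scaffold.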